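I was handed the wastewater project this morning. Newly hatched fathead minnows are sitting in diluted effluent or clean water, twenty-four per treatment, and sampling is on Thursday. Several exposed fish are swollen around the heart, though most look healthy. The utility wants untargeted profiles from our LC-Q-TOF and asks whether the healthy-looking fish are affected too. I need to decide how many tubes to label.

My instinct is to combine fish for signal, but a few swollen ones could then make a whole tube look affected. On a sensitive instrument, one zebrafish larva can yield as many quality-filtered features as ten, so minnows may not need combining either.

I will label twelve tubes per treatment, each for one scored fish extracted in 500 µL, covering both appearances. Only my quality-control reference will be pooled.

Labs report mixed results, so I will first try one, two and ten spare minnows, changing course only if singles clearly lose filtered features or essential metabolites.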